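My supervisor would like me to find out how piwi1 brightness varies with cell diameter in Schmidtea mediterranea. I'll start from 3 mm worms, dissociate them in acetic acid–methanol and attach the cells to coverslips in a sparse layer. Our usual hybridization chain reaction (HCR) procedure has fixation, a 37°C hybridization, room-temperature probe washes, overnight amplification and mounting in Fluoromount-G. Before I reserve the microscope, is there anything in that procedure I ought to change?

The species and probe make me think of the trouble with whole worms. In small, bleached S. mediterranea whole mounts, HCR needs the depigmentation solution DEEP-Clear S1 to reach its best brightness and evenness at depth. Those animals also give only about a third as much signal after 37°C probe washes as after 23°C washes, and none in Scale S4 mountant.

But I'm imaging separate cells. Whether S1 helps reagents travel through tissue or helps light pass through it, I have no overlying tissue for either to cross. Cells dissociated in acetic acid–methanol and washed at room temperature label brightly without it. Our washes are already cool, and Fluoromount-G preserves HCR signal, so the usual procedure covers what I need.

Here is my order of work.

1. I'll dissociate the worms, attach the cells and fix them in our normal way, keeping them sparse enough to outline individually.
2. I'll rinse the coverslips in SSCT, which is 5× saline-sodium citrate containing 0.1% Triton X-100.
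3. I'll prehybridize and then hybridize with the piwi1 probes at 37°C, using our regular times and concentration. One coverslip will be the customary no-probe control.
4. I'll remove unbound probe with HCR wash buffer on the bench at room temperature.
5. I'll rinse in SSCT, equilibrate in amplification buffer and leave the cells with the fluorescent hairpins overnight, in the dark at room temperature.
6. I'll wash away the spare hairpins in SSCT, stain the nuclei and mount in Fluoromount-G.
7. I'll photograph every field with the same unsaturated exposure, outline single cells and plot their background-subtracted piwi1 intensity against diameter.

Nothing needs adding to the reagent order. I'll reserve the microscope for the day after hybridization and run the stain as written.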